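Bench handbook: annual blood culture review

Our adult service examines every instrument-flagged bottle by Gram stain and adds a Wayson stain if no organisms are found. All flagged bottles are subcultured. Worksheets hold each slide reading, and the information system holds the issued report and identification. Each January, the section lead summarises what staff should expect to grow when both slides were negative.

These cultures have passed through two selective filters. Gram staining catches nearly all staphylococci, and Wayson recovers most overlooked Gram-negative bacteria but few overlooked yeasts. The remainder therefore differs sharply from our usual isolates.

1. Link at least twelve months of worksheets to identifications, omitting quality controls. Issued Gram results may reflect rereading after Wayson.
2. Sort each organism group into Gram-visible (G), Wayson-only (W) and unseen (M), listing Candida albicans separately. This matters most, because excellent pooled sensitivity conceals poorly detected groups.
3. Compute W/(W+M) and M/(G+W+M) per group, to show how often Wayson helps and how often both stains fail.
4. Divide each M by the total unseen isolates, because these shares tell staff what to expect.
5. Confirm that rescued, unseen and no-growth cultures account for every initially negative smear, so lost records are noticed.
6. Add earlier years if confidence intervals leave the order uncertain, since misses are few.

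Most such bottles grow nothing. Pending our figures, expect about half of any isolates to be yeasts, mainly C. albicans, although this estimate has limited support.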